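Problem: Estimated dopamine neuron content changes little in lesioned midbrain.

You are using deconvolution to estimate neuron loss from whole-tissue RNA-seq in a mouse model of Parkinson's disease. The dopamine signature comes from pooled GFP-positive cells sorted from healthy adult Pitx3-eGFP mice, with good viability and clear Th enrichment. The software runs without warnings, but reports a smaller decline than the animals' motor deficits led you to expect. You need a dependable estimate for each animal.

Examine the signature before adjusting the software. Pitx3-eGFP also marks mainly medial neurons with little dopamine transporter (Dat, encoded by Slc6a3), and roughly half of these lack dopamine machinery. Dat-low cells can climb from around one in ten labelled cells to a majority during adult isolation, possibly because long-projecting dopamine neurons survive poorly. A quarter or more of your reference may thus be non-dopaminergic, and surviving cells of that kind could mask the loss. Viability gates pass them, and Th enrichment does not reveal them.

1. Decide what the signature should represent. Choosing Dat-high neurons leaves out Th-positive, Dat-low subtypes, which you should state.

2. Establish tissue proportions by counting GFP, TH and Slc6a3 overlap in healthy, age-matched sections across the midbrain. Include the midline.

3. Remake the reference with a second identity requirement, which is the essential repair. After scatter, singlet and live nucleated cell gates, collect cells carrying both GFP and a Dat-Cre-driven red reporter. Alternatively, sequence index-sorted single cells and sum, per animal, the clusters expressing Th, Slc18a2 and Slc6a3 together. Keep Dat-low clusters as separate signatures. Gate on GFP brightness only if index data justify it.

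4. Inspect a sorted aliquot cell by cell. Look for Th-negative cells with Nxph4 and Slc17a6, or Gad2 and Slc32a1. Do not reject Th-positive cells for those markers alone.

5. Calculate [s/(1−s)]/[t/(1−t)] for each group, using its sorted share, s, and tissue share, t. A value of one means proportional recovery. Weight subtypes by their tissue shares when combining them, and consider nuclei, checked the same way, if losses are heavy.

6. Repeat the deconvolution and compare it with counts in lesioned sections.

The rough proportions above have little replication behind them, so do not use them as correction factors.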